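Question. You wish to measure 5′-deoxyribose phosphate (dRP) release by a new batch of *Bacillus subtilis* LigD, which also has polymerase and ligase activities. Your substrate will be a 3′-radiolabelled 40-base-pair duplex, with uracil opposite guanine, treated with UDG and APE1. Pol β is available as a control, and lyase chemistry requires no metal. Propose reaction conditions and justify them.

Model answer. The temptation is to include only what the chemistry requires, separating one activity from those that normally accompany it. But recognition often depends on an assembled structure, and an incomplete target makes a real interaction look absent. For example, a nanobody can bind paired histones H2A and H2B while ignoring each alone, so testing them singly excludes its true target.

Here the incomplete target is the DNA, which has a one-nucleotide gap beside the dRP. Pol β accepts this. LigD is known to release dRP detectably only after the gap is filled, probably because it needs the upstream 3′ end against the downstream duplex. A buffer without metal or nucleotide would therefore condemn a good batch while the control worked.

The reaction must allow synthesis. I would use about 0.6 mM MnCl₂, no excess EDTA, and 10 µM dCTP or CTP to pair with the guanine, alongside no-nucleotide and no-enzyme lanes. I would incubate 60 nM LigD with 1 nM DNA for 30 minutes at 30°C, stabilise with 100 mM fresh NaBH₄ on ice, and run 20% urea-PAGE. Because the filled product can go on to be sealed, I would count adenylated and ligated bands together with the 5′-phosphate band as released.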